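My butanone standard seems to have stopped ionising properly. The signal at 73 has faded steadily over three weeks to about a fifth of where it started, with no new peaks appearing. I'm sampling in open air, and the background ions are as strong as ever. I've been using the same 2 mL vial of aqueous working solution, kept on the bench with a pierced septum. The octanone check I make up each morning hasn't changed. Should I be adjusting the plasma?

No, leave the plasma alone. The butanone has almost certainly been escaping through the pierced septum. It is volatile, even from water, and a 2 mL vial can easily lose most of it over three weeks on the bench. Your steady background ions and unchanged fresh octanone both say that the source is working.

To confirm it, make a fresh solution at the original concentration from neat butanone, and run it alongside the old vial with the same volume, temperature and position. If the fresh one gives roughly five times the signal, you have your answer. Microbes can also consume butanone in dilute solution, but the fix is the same.

If the fresh one is low too, make sure that it didn't come from an ageing aqueous stock, then try another bottle. Only after that would I check the low mass transmission of the spectrometer, since a changed tune can cost you 73 while sparing octanone at 129. Compare background ions below about 80 with an old spectrum to see whether that has happened.

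From now on, make the butanone working solution each morning with the octanone. A convenient stock is 10 µL of butanone in 10 mL of water, about 0.8 mg/mL, added below the surface. Split it among small glass vials filled to the top, close them with unpierced PTFE lined caps, refrigerate them and replace them weekly. Open one per day, and let the dilution reach room temperature before measuring. Methanol stocks keep longer, but the solvent can change the ionisation. If you run both ketones together, log the ratio of 73 to 129 as an early warning.

Any samples quantified against the old vial will read too high, by up to fivefold for the latest. Recalculate them using a fresh calibration, which is reasonable given the stable octanone response, and flag them as corrected or rerun the ones that matter.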